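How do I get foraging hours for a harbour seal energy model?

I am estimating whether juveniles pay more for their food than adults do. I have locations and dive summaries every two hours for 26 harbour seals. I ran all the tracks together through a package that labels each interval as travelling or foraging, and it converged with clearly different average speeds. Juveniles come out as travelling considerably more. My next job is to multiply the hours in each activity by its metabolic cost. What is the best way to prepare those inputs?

First compare your classification with a pooled hidden Markov model that allows two kinds of search alongside transit. Seals may work a patch tightly and also cast about around it. With only one search state, some of that casting about becomes travel, even when the fit converges with distinct means. Your juveniles might search just as long as adults, only more widely.

To run the comparison, fix two known states, one for gaps longer than six hours and one for intervals with diving under half the possible maximum (roughly 44% of the interval). Fit the remaining movement with two states and then three, specifying gamma step lengths and wrapped Cauchy angles centred on zero. Give each model around 25 sensible random starts and take its best likelihood. From shortest and most tortuous to longest and straightest, the three states are focused search, broad search and transit.

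Now put the decoded maps side by side, along with the step distributions. Strong overlap and meandering "travel" suggest that two states are insufficient. Accept three if transit is left with only quick, directed runs, but stay with two if the extra state is scattered without pattern. BIC leans towards more states, so it cannot decide this. Also see whether the transition probabilities route seals into and out of focused search by way of broad search.

Next, calculate every seal's focused, broad and total search hours, and run your energy comparison under both models. If the age difference disappears, it may have reflected search scale. Avoid a blanket adjustment, since one seal's search can barely change while another's rises substantially. Separate fits for each seal will not help either, as each still gets one search scale and the labels become harder to compare.

These hours remain putative foraging. Broad search could partly be slow travel, which you would need accelerometers or cameras to investigate.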